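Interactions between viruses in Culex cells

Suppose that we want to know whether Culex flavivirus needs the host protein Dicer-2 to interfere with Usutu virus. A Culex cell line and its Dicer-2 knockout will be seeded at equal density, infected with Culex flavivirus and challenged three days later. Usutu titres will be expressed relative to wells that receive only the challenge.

Each titre reflects both interference and the condition of the cells making virus. Acute Binjari virus infection more than halves viability in RNAi-deficient C6/36 and Ago2-knockout Aag2 cells, which probably exaggerates exclusion. Equal seeding and challenge-only wells miss such damage. Whether Culex cells suffer likewise needs testing, so give each line Culex flavivirus alone, beside uninfected controls, and run microscopy and MTT assays at challenge and harvest. Interpret the knockout only if both lines stay comparably healthy, including after challenge, with similar intracellular first-virus loads. Otherwise, measure exclusion in RNAi-competent cells and leave Dicer-2's role open.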